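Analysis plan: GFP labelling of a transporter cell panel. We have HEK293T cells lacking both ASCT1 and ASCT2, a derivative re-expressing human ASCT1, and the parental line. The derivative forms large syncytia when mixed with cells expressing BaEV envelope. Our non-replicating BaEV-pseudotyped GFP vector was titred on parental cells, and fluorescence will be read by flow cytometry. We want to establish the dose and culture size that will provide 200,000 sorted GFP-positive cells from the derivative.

Conventional planning would take the parental titre and allow a little extra vector. However, that titre mainly reflects ASCT2. With human ASCT1 alone, expect well under 1% positives at a dose that labels most parental cells, an effective titre roughly a thousandfold lower. The syncytia offer no reassurance, because fusion does not predict vector entry.

We will therefore test all three lines at multiplicities of infection (MOI) of 1, 3 and 10, treating them identically and acquiring enough events to count about 100 positives in the derivative. Subtracting the double-knockout background gives the positive fraction f. We will calculate relative efficiency as r = −ln(1 − f)/MOI and predict intermediate doses with f = 1 − exp(−r × MOI), without extrapolating.

The sorting requirement will be 200,000/(f × recovery). For illustration, 0.2% positivity and 50% recovery would require 200 million cells. If the requirement exceeds our capacity, we will use VSV-G instead. Published evidence is limited and clones vary, so our own pilot will govern this decision.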